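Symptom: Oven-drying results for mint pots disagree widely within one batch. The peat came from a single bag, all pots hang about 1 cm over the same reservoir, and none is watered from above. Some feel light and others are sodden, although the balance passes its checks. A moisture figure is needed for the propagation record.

Likely cause: Roots may be wicking solution into some pots. A bundle of only three can keep peat above 70% water by volume, while pots dry until roots cross. Averaging hides both states.

Remedy: Look underneath without lifting, and group pots by whether roots are absent from the solution, separate or bundled. Report each group's share and water content, using 100 × grams lost on drying / pot volume in cubic centimetres. The 70% figure is unconfirmed for mint, so measure it, and part a few bundles to see whether those pots dry more than undisturbed ones.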